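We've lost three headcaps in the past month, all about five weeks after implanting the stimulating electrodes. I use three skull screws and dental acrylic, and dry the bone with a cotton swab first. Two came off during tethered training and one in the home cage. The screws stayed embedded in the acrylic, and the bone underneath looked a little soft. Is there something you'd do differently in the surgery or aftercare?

Screws coming out with the cap, plus soft bone, suggest that the bone is resorbing around them. Low-grade infection is my first bet, followed by drilling heat, with tether strain finishing the job. Pus, odor or wet margins favor infection, so have the vet examine and culture the next failure. Clean, enlarged holes favor heat damage or movement.

Assuming these are rats, I'd use four to six sterile screws spread across several skull plates, away from sutures. Drill undersized pilot holes with a sharp, sterile bit, using short bursts and saline cooling. Advance the screws about 1 mm, until snug, and relocate any that spin.

A swab alone leaves a film, so scrape off all periosteum, stop the bleeding, and let the bone dry fully. Apply an adhesive cement such as C&B Metabond, then add acrylic in thin layers to limit heat, working it under the screw heads. Keep the edges smooth and off soft tissue. If you can't get adhesive cement, lightly score the skull and use six screws.

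Allow at least a week before tethering, check that the commutator turns freely, and support the cap when connecting. Remove anything in the home cage that could snag it. Inspect the rest of this cohort now, and take any animal with rocking or discharge off the tether for veterinary review, since recementing over soft bone rarely holds.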